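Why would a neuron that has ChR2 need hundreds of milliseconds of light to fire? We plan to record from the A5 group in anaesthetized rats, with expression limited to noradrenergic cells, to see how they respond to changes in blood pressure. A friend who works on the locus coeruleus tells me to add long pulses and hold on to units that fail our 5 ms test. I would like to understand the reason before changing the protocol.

The likely reason is a small photocurrent, which takes longer to charge the membrane to threshold. In rat locus coeruleus slices, cells with large currents fire within milliseconds, while those with small currents often need longer pulses and fire with more jitter. In the anaesthetized animal, some units need 0.1–1 s, although gap junctions, wider circuits or heating could contribute there.

That knowledge comes from the locus coeruleus, so for A5 treat long-pulse tagging as untested and slow responders as candidates.

Confirm specificity with dopamine β-hydroxylase staining. Try 1 s pulses at 20 mW and 445 nm first, and save every unit whose rate increases. Then give 5–100 ms pulses and note the shortest that works.

Labs get different results, so also illuminate A5 slices from your animals. Direct activation predicts that labelled cells will be excited and unlabelled neighbours will not. If both are, describe your slow units simply as light-excited.

Run the blood pressure protocol on all the saved units, and report those that lock as tagged, with the slow candidates in a separate group.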